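Nine residues make up the core of a peptide that an MHC class II molecule displays to a T cell. Keep all nine, but shorten the stretch before them from four residues to two, and the response can weaken. Those outlying residues possibly help the peptide stay bound.

Now take gephyrin, which organises proteins at synapses. Purify it as neat trimers, add a shortened version of its partner collybistin, and they leave a sizing column separately. Use larger gephyrin clusters, or supply brain lipids, and a complex appears, probably because gephyrin must also contact itself.

Each experimenter keeps what looks essential and loses something that was helping, so the interaction is underestimated. Bear that in mind for this proposal.

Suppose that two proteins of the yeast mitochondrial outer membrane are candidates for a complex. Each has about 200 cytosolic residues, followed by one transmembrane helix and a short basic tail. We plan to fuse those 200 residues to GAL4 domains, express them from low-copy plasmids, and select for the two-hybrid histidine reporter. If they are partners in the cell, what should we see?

You might say colonies, but look at what we left behind. The helix adjoins the retained region, as the peptide's flank does, and it provides a membrane setting, as the lipids do. If it contributes contacts or alignment, we could get an empty plate from a true complex.

For tail-anchored plant ER proteins, this does happen. Intact pairs can give selective GAL4 signals, and deleting an anchor can extinguish them. Nobody knows how those fusions reach the nuclear reporters, so we cannot promise that mitochondrial ones will.

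Test it, then. Make the full-length proteins your primary constructs, with GAL4 domains at the N-terminus and native tails untouched, in both orientations. Run the deletions next to them, both as a comparison and as a fallback. Include empty vectors and an unrelated tail-anchored protein from the same membrane. If nothing grows, move to split-ubiquitin or co-immunoprecipitation before rejecting the pair.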